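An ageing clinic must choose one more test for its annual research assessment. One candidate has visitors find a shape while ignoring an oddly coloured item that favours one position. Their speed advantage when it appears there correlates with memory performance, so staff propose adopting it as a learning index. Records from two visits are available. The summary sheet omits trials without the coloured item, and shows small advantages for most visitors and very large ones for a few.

**1. Why do those few very large advantages matter?**

They can make an otherwise unstable index look repeatable. Plot visit against visit and odd against even trials. Flag points whose squared robust distance, from the minimum covariance determinant, exceeds a prespecified 13.8. Report retest and split-half reliability both including and excluding them, as they may be genuine. For split halves, average thousands of random within-condition splits, applying 2r/(1+r).

**2. Why retrieve the omitted trials?**

Visitors who are more distracted have more room to benefit, so the index, S, partly measures capture. Calculate capture, C, as rare-position minus distractor-absent mean correct response time, using rare-position trials withheld from S. With memory as Y, the adjusted correlation is (rSY − rSC × rCY) / √[(1 − rSC²)(1 − rCY²)]. Report it beside the raw correlation, with intervals, ideally from a hierarchical model that allows for measurement noise.

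**3. When should the clinic adopt the index?**

It deserves consideration if reliability and the adjusted association both hold without the flagged visitors. Evidence across task versions is limited, so the clinic's own records should decide.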